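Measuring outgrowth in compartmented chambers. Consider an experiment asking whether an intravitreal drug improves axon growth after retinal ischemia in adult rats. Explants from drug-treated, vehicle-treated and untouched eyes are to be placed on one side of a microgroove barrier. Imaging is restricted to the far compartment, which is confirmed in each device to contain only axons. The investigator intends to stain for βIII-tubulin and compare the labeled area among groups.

An area measurement is only as specific as the stained material within the field. In open cultures, rat explants taken after ischemia and injection release more glia than those from untouched eyes, and some of these cells express βIII-tubulin. Where glia and axons share a field, total area can therefore overstate axon growth. Such cultures call for a GFAP co-stain and a count of the GFAP-negative fibers.

In this chamber, the measured field holds axons alone. Any glia that leave the explant remain outside the image, so they cannot add to the measurement, however numerous they become. Tubulin area in the far compartment is axonal area, and tracing fibers to separate them from glia would serve no purpose.

The ordinary procedure applies. Stain all devices together, and image an equally sized region at the same position beyond the grooves with fixed exposure settings. Subtract background and apply a common threshold without knowing the treatment. Average the devices from each retina, and compare labeled area between the drug and vehicle groups.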